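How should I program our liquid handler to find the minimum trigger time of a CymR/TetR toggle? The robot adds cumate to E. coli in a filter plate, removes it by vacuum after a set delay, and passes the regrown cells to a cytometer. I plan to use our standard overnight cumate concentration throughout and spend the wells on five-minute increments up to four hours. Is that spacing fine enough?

Spend those wells on concentration first. Your layout could locate the boundary to five minutes and still overstate the minimum by hours. An overnight dose has plenty of time to work, whereas a short pulse probably needs CymR inactivated quickly and thoroughly. With some toggles, five times more inducer makes about half an hour sufficient. That isn't established for yours, so test it.

Program 1, 2.5, 5 and 10 times your standard dose against 15, 30 and 60 minutes and one duration you trust. Keep the upper doses even if a small increase does nothing, and check them for growth defects. Wash twice and regrow for several doublings. Include a construct without the feedback repressor, which should finish off, to catch cumate retained in the filters.

Gate on uninduced cells and find the earliest time reaching your required fraction at each dose. Increase cumate until it stops helping or becomes toxic, and then use your five-minute spacing near the boundary. Quote the time together with concentration, fraction on and hours since washing.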